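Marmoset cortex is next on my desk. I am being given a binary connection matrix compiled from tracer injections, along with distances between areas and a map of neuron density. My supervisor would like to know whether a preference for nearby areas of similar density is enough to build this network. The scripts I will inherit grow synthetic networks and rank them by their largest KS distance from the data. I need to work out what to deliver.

Above all, I must compare model and data area by area and edge by edge. Models of primate tracer networks miss hub locations and long edges, as human models do, and KS distances cannot show where anything sits.

From each fit I will draw 100 binary networks with my areas and edge count. Beside max(KS) go the Spearman correlation of area degrees, the share of traced edges recovered and the share of generated edges absent from the data. Both shares need splitting by length. The human boundaries of 30 and 90 mm will not suit so small a brain, so I will fix short, middle and long classes from marmoset distances beforehand.

Neuron density also has to beat a distance-only fit and fits to 20 random maps smoothed by five rounds of neighbor averaging. A pooled matrix gives me no pairs of complete animals to benchmark against, which I will state.

I expect weak hub agreement and poor long-edge recovery. With that result, I will tell my supervisor that the rule at best matches distributions and is not enough to build the network.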